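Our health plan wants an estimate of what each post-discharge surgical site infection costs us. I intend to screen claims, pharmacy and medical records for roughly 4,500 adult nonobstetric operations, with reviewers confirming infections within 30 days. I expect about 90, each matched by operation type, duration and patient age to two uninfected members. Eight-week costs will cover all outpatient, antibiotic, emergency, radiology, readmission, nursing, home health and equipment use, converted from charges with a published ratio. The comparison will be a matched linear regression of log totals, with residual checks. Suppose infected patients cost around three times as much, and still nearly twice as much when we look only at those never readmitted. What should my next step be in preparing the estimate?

Regression on log costs estimates a ratio of geometric means. A health plan budgets in arithmetic means, which give expensive readmissions their full weight, so your ratio still needs turning into dollars.

Before doing that, I'd consider whether chronic illness, which you didn't match on, could account for the gap. As a rough illustration, if illness that doubled eight-week costs affected 50% of infected patients and 30% of controls, it would produce a ratio of only about 1.15. That would trim the estimate modestly but come nowhere near threefold, or even the near doubling without readmission, especially with age and operation already matched.

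Your next step is to calculate the mean excess cost per infection. Subtract each pair of controls' average cost from their infected patient's cost, average those differences, and bootstrap whole matched sets for a 95% confidence interval. Use all infections for the headline figure, then break it down by service, showing the never-readmitted group as a secondary result. Multiplying by your roughly 2% infection rate gives the expected cost per operation.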